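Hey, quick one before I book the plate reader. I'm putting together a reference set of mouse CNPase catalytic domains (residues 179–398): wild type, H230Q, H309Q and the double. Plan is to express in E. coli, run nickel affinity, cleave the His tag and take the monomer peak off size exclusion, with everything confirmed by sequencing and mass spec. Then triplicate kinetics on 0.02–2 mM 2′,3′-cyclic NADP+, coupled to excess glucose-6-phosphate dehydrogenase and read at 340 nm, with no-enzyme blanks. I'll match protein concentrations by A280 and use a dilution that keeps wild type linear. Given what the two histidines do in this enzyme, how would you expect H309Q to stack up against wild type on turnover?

CNPase uses the histidines of its two HxTx motifs as an acid-base pair. His309 is generally assigned to activating the attacking water, while His230 protonates the leaving oxygen. Glutamine can retain some hydrogen bonding but cannot transfer protons in the same way, so the chemical step should be severely impaired even if folding and binding survive.

If H309Q nevertheless appeared substantially active, with clean blanks and the correct mass, the unseen step would most plausibly be carryover of wild type on shared columns. A trace would escape mass spectrometry and co-elute with the monomer. However, 0.1% contamination gives only about 0.1% of wild-type activity. It could dominate a tiny residual rate, but making the mutant look comparable would require gross contamination. Fresh resin and purifying the mutants first make even the small effect unlikely.

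A host phosphodiesterase would also be absent from no-enzyme blanks. It would have to survive the purification, remain active at this dilution and produce the 2′-phosphate that the dehydrogenase needs. That is improbable, and the double mutant provides a useful check on such background.

The opposite error would be reading a flat trace as exactly zero turnover. At a dilution that keeps wild type linear, a thousandfold slower enzyme will probably be lost in the blank. This limits the precision of the comparison without changing its direction.

H309Q should therefore be nearly inactive, with turnover down by roughly three orders of magnitude or more, and traces at or near the no-enzyme blank at the matched concentration. The plan is suitable for showing that. The result should be reported as an upper limit on activity, without fitting a Km to noise. If a residual rate is wanted, extra wells with 100 to 1,000 times more H309Q, beside equally concentrated double mutant, can share the same booking.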